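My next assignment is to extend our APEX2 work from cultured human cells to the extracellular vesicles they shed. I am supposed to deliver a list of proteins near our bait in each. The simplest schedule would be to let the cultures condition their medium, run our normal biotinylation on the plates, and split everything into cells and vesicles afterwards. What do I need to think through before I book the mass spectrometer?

I need to take the medium off first and label the vesicles as a pellet of their own. Running the reaction on the plate labels the cells but leaves the vesicles with no detectable biotin signal, even when the preparation holds the enzyme. That is known for HEK293 cells overexpressing APEX2-GABARAP, and I will assume our bait behaves likewise. A beautiful lysate blot would give me false confidence.

Dilution could be to blame, or the cells and medium could be using up reagents or quenching radicals. I do not have to decide, since pelleting helps with both.

That means 48 h in medium with exosome-depleted serum, clearing spins at 300 × g for 10 min and 2,000 × g for 20 min, tenfold concentration, and polymer precipitation. Only then come biotin-phenol, peroxide and quencher, at our live-cell doses and times, added gently enough to keep the pellet whole. I will lyse in RIPA, blot, and capture on streptavidin beads. My booking will cover the labelled pellets, no-peroxide pellets for background, and the separately labelled cells.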